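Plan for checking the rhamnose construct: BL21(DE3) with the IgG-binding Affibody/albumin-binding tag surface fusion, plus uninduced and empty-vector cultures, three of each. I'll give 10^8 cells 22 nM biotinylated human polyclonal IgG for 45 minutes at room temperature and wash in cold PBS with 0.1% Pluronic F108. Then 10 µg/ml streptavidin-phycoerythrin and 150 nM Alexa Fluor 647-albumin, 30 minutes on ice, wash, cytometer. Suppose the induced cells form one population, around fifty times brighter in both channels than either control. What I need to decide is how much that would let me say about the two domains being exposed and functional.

IgG, albumin and streptavidin-phycoerythrin are far too large to cross an intact outer membrane, so staining of unfixed cells reports what is accessible from outside. Each domain must also fold to bind its ligand. The phycoerythrin channel therefore tests the Affibody, and the Alexa Fluor 647 channel separately tests the albumin-binding tag, with little spectral overlap between them.

Polyclonal human IgG can contain antibodies against E. coli, but the uninduced and empty-vector cells would bind those too, so that background is already in the comparison. A leaky minority of damaged cells would give a separate subpopulation or tail and would not readily explain a uniform fiftyfold shift.

If all three induced cultures look like this, I can say that both domains are surface-exposed and able to bind their ligands, that display depends on induction, and that essentially the whole measured population carries the fusion. These single-concentration stains do not give affinities or the fraction of molecules correctly folded, but neither is needed here. The construct would pass this check.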